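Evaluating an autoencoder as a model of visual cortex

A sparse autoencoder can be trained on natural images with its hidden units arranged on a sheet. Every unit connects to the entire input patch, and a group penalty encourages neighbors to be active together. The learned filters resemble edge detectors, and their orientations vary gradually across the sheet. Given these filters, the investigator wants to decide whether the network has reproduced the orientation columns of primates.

The sheet can substitute for cortex only if receptive-field position changes smoothly and in order across its whole extent. The group penalty does not guarantee this. Separate neighborhoods may encode one location at different orientations, so an orderly sheet can conceal a scrambled visual field.

Fit a Gabor function to each filter, drop poor fits, and mark each orientation at its fitted center in the image, without smoothing. Test whether like orientations gather there more than after random reassignment among those centers. Claim primate-like columns only if domains persist in these coordinates.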